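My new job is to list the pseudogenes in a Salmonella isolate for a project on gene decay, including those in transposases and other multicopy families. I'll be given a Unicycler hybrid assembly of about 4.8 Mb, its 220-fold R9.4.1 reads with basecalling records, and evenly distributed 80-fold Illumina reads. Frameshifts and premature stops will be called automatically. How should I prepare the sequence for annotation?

I'm starting with something already good, so my instinct is to allow only steps that immediately improve it. But that rule treats all errors as equally lasting. In a chain of corrections, a step that creates many reversible faults while removing a few otherwise permanent ones is a gain, although any check made straight afterwards will call it a loss.

For me, the lasting faults are probably in multicopy genes, where short reads can't be assigned confidently. Polishing only with Illumina data would leave several dozen errors across the genome, and any that broke a reading frame could pass for gene decay. The reversible faults are the homopolymer indels from long-read polishing. Those would fill my list with false pseudogenes if I stopped there, but my short reads are deep and even enough to remove nearly all of them.

I'll therefore put the assembly through medaka once, picking the model from the basecalling records, and then through four rounds of NextPolish. Errors should go from tens to thousands and then down to about six. The choice of finisher matters, because Polypolish tends to leave more indels, which are just what I need to avoid, and Pilon and ntEdit don't adequately undo medaka's damage. I'll annotate only after the last NextPolish round, and look at any frameshift in a repeat or homopolymer in both read sets before listing it.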